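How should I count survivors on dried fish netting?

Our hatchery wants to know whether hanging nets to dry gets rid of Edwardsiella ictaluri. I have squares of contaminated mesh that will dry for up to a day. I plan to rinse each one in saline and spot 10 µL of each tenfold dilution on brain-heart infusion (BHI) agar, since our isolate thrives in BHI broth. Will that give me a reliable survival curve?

Best answer: Put catalase in all your counting plates. On ordinary BHI agar, E. ictaluri can form patches instead of countable colonies, which could make drying look more effective than it is. The suspected cause is peroxide in the medium, which crowded cells clear together but lone cells cannot.

Cool the autoclaved agar to 45–50 °C, then add freshly dissolved, filter-sterilized bovine liver catalase to 100 U/mL. That takes 50 mg per litre of a 2,000 U/mg powder. Pour promptly and refrigerate in the dark. Incubate your spots at 30 °C, read them the next day, and recheck at 48 hours. For 10 µL spots, CFU/mL is the mean number of separate colonies times the dilution factor times 100.

If net flora force you onto selective agar, measure its recovery against nonselective catalase agar, because plain BHI may also be failing.

This advice rests on experience with one strain, so first plate a pure dilution series with and without the enzyme. Equal, well-separated counts mean your isolate can do without it.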